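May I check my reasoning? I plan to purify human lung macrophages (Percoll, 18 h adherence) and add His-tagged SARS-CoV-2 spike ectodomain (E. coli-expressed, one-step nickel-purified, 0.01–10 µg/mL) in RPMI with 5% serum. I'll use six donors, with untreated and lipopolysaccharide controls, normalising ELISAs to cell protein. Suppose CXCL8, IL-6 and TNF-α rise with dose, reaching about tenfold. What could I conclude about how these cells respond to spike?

I start from what this kind of stimulation assay relies on, which is that the added protein is the only active ingredient and resembles the natural one. That is reasonable for a well-folded, low-endotoxin protein from mammalian cells. Here the source is E. coli, whose outer membrane is rich in lipopolysaccharide, and a single nickel column does not reliably remove it.

How much would it take to matter? Human lung macrophages respond to roughly 0.1–1 ng/mL of lipopolysaccharide, often less, and serum supplies the binding protein that sensitises them. At 10 µg/mL spike, 0.1 ng/mL is contamination of only one part in 100,000 by mass. I would expect a one-step preparation to exceed that, possibly by orders of magnitude. The contaminant rises with the protein dose and induces exactly CXCL8, IL-6 and TNF-α. All six donors would respond, and neither the untreated nor the lipopolysaccharide control would reveal the cause.

I also wonder whether this protein represents viral spike. The native ectodomain is a heavily glycosylated, disulfide-bonded trimer. Made in E. coli, it lacks those glycans and is likely to be misfolded or aggregated, so even a response to the protein itself might not carry over.

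I would conclude only that this preparation activates the macrophages. Endotoxin, perhaps with bacterial lipoproteins, is the likeliest explanation, and the result would not establish a response to spike. To find out, I would repeat with mammalian-expressed trimeric spike, with measured endotoxin below roughly 0.01 EU/mL in the well. I would also test the bacterial preparation alongside a mock purification, and after polymyxin B or proteinase K treatment, treating the lipopolysaccharide control identically. TLR4 blockade alone would not separate endotoxin from spike acting on that receptor. If clean spike still induces the cytokines and digestion abolishes the effect, I would attribute the response to spike.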